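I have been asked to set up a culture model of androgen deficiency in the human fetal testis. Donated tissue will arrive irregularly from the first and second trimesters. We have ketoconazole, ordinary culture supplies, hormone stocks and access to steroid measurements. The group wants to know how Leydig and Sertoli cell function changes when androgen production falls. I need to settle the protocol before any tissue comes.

I must leave hCG and LH out of the base medium. My instinct is to support the Leydig cells, but hCG can mask ketoconazole's suppression, perhaps by overcoming an incomplete block. I could spend precious tissue on cultures that never become deficient. Even the older specimens should supply measurable testosterone without it.

I will make MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin at 1× each.

Every fetus will contribute to vehicle and 1 µM ketoconazole, both at 0.1% DMSO. Separate fragments will get 1 IU/mL hCG to demonstrate responsiveness, and others will get 1 µM flutamide to check specificity through receptor blockade.

Each 1 mm³ piece goes into a 40 µL hanging drop for 14 days. I will replace the whole drop every 48 hours and combine that piece's collections, accepting that I will miss transient changes.

After LC-MS/MS for testosterone and androstenedione, I will compute 100 × (1 − treated/mean vehicle for that fetus) and run paired tests within age groups. I expect to lose about two thirds of the testosterone in young tissue and nearer a third later. If the fall is weak, I will pilot doses while examining cords, cleaved PARP and BrdU, remembering that 10 µM can damage cords.

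Once suppression is confirmed at each age, I will measure secreted INSL3, AMH and inhibin B, since normal staining can hide altered function. A negative result in older tissue could reflect weaker suppression as well as lower sensitivity.

The case for masking is sparse, and other groups' experience is inconsistent, so I will check both vehicle and drug with and without hCG early on. Omission is also unphysiological. If longer cultures, serum-free medium or questions about stimulated secretion require hCG, I will keep it only where suppression persists, without assuming that a low dose is safe.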